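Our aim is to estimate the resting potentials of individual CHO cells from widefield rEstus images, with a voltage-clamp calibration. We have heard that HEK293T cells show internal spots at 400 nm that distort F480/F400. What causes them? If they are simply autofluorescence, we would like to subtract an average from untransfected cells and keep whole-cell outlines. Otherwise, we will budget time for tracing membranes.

The cause is unknown. Sensor in endosomes and Golgi is one possibility and autofluorescence is another. Even in the latter case, untransfected cells would correct only the average offset, leaving the individual differences that matter here. We will therefore budget for tracing, which is workable under either explanation.

Where such spots occur, including them lowers the ratio and overstates depolarization against a membrane calibration. To learn whether CHO cells are affected, we will image expressing and untransfected cultures identically at both wavelengths and compare rim with whole-cell ratios in the expressing cells.

Rims will consist of well-localized membrane that is spot-free in both images. The same pixels will enter both terms of R = (F480 − background480)/(F400 − background400). We will mask spots specific to expressing cells, and additionally subtract autofluorescence if untransfected cells have spots just as bright.

Matching ratios will let us keep whole-cell outlines. If whole-cell ratios come out lower, our first choice will be rims, for clamped and resting cells alike.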